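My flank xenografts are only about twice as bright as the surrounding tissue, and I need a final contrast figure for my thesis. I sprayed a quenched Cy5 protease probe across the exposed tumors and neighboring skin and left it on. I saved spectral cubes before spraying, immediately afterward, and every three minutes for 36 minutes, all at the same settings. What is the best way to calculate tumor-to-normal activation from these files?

Unmix intact and activated probe as separate components, and calculate contrast from the activated one alone. Unreacted probe glows too, possibly with a different spectrum, and counting it as activation inflates your denominator. First-frame subtraction cannot follow that glow as the spray pools or drains.

Extract Intact from skin immediately after spraying and Activated from tumor at its peak, subtracting each site's autofluorescence. Early tumor is unsuitable for Intact because it can react within a minute. Get Tissue and Stage from each mouse's unsprayed cube. Keeping these fixed, solve I = a·Activated + u·Intact + b·Tissue + s·Stage with nonnegative weights. For each region, total a, subtract its pre-spray total, and divide by area, and by volume if unequal. Then divide tumor by normal, reporting both values too.

Compare Intact with probe in a tube, check that skin stays low in a, and confirm enzyme dependence with an inhibitor. Improvement is unproven, so report contrast with and without Intact. Should the peak-normalized spectra differ no more than replicates, or their weights swing against each other, use one dye spectrum, baseline subtraction and the inhibitor control.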